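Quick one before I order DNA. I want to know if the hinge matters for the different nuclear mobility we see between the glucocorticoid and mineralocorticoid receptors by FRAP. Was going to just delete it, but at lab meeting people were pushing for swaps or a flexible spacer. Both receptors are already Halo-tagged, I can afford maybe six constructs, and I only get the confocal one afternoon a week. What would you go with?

I'd go with reciprocal swaps. A deletion pulls the DNA-binding and ligand-binding domains together and can remove part of the nuclear localization signal, so a mobility change would be hard to interpret. Swaps test whether the difference travels with the hinge.

1. Order GR with the MR hinge and MR with the GR hinge now. Choose junctions from an alignment, keeping both folded domains intact and each basic localization motif whole. Cut outside that motif so each receptor keeps its own, even if protein length changes, since a stray charge beside the DNA-binding domain could itself alter mobility.
2. Save two constructs for flexible spacers of native length that retain that motif. These are worthwhile if the swaps change mobility and you need to separate sequence from spacing.
3. Use the last two for half-hinge swaps to narrow down any effect.

With your wild types, that makes four proteins initially. Image all four each afternoon, aiming for 8 to 10 cells each over three or four weeks. Pick dim nuclei of similar brightness, keep the bleach settings fixed, and use charcoal-stripped serum followed by 100 nM corticosterone, which activates both receptors. Stagger hormone addition so each dish gets about an hour.

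If mobility follows the hinge both ways, you have a strong result. If neither changes, look next at the ligand-binding or N-terminal domains. Check nuclear entry on a widefield microscope and activity with a reporter first, so a dead chimera doesn't cost you a confocal slot.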